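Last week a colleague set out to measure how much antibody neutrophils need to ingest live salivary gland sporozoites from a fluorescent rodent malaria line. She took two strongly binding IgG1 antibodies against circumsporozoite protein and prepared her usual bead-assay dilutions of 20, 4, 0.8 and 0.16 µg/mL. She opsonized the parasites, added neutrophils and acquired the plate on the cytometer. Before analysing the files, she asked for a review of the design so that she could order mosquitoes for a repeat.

The repeat should use much less antibody. Her lowest dose is 160 ng/mL, which is about where a live-sporozoite series should begin its descent. Potent antibodies can support robust parasite uptake in the single-digit ng/mL range even though beads register nothing there. Her whole plate may therefore lie above the informative region. Any differences at the upper doses will also be hard to interpret, since these antibodies can kill sporozoites directly at microgram levels and sometimes below.

She should prepare 125, 25, 5, 1, 0.2 and 0.04 ng/mL, and include wells without antibody. About 10,000 sporozoites and an equal number of neutrophils per well are suitable, with a constant volume and salivary gland parasites throughout. A top-dose well without neutrophils will allow a viability check. If available, an Fc-silent N297G version should bring uptake down to background.

Support for these exact doses is slim, and her antibodies may differ. Uniformly high uptake would call for further dilution, while a curve still rising at 125 ng/mL would justify cautiously going higher. Her bead data remain useful for rough ranking.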